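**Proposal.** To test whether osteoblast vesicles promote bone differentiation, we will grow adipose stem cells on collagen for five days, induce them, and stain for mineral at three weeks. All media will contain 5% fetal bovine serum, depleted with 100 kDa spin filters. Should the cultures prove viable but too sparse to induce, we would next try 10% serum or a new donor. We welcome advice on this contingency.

**Review.** Both fallbacks keep the same processed ingredient. When a cleanup step removes necessary components along with unwanted ones, using more of the product restores only a little, and fresh cells inherit the same shortage.

Your filters stop bovine vesicles, but they also let through only about an eighth of the serum protein. Even at 10%, you would supply about as much protein as 1.3% whole serum, with reduced growth factor activity too. You could discard good donors, or dismiss the osteoblast vesicles after testing them on underfed cells.

Living but sparse cultures are just what 100 kDa ultrafiltration can produce, and doubling the serum is an unreliable cure. Change the depletion method, preferably from the outset. PEG precipitation is about equally effective against particles and retains some four times more protein. On slim evidence, PEG-treated serum at 5% can support five days of growth and leave cells able to mineralise afterwards in regular induction medium, but its use throughout induction is untested and needs a pilot.

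For each 100 mL of serum, add 25 mL of sterile 50% w/v PEG 6000. Incubate overnight at 4°C, pellet at 1,500 × g for 30 minutes, and sterile-filter the supernatant for use at 5%. Include PEG-only wells in the mineral assay. Before committing three weeks, verify that cell numbers keep pace with those in an equivalent amount of untreated serum.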